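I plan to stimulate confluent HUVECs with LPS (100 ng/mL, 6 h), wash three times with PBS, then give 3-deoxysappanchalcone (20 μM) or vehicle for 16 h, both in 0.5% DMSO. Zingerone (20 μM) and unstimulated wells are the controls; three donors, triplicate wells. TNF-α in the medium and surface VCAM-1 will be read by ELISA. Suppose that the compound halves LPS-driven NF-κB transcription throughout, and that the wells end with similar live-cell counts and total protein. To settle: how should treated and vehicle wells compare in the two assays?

Treated wells should have less TNF-α in the medium and less surface VCAM-1 than LPS-stimulated vehicle wells, with both readings moving towards the unstimulated baseline.

Both genes depend on NF-κB, so halving its transcriptional output reduces the supply of both proteins. The washes remove TNF-α released during the first 6 h, so that assay measures only what accumulates during treatment. A fall approaching half of the LPS-induced signal is a rough expectation, although mRNA made before the wash will contribute briefly. VCAM-1 may fall by somewhat less, because some is already on the surface when the compound arrives and has to turn over. Sixteen hours allows time for a difference to develop.

Could the lower readings simply reflect toxicity at 20 μM? That would require appreciably fewer functioning cells in the treated wells, yet live-cell counts and total protein end up similar. Cell loss therefore cannot explain a reduction of this size, and normalising to either measure will leave the comparison essentially unchanged. DMSO is also matched at 0.5%, so any solvent effect is shared.

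For the analysis, average the triplicates and compare treated with vehicle within each donor, giving three biological replicates. Donors may differ considerably in absolute signal, but the expected order in both assays is LPS plus vehicle highest, LPS plus compound intermediate, and unstimulated lowest.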